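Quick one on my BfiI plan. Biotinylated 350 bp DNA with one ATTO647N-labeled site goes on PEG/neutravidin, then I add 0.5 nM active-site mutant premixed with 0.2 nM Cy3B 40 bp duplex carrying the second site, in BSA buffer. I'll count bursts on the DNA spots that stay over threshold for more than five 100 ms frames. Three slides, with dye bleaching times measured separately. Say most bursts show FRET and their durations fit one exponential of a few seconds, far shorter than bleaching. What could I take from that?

I picture one duplex in the premix. It binds one of the two recognition domains of a BfiI dimer, and with enzyme in excess at these low concentrations, the other domain is usually free. The mutant cannot cut it during the wait. While diffusing, the duplex contributes only background. Once the enzyme captures the tethered site, it stays put and lights up until one of the two contacts lets go.

Could it just be sticking nearby? At 0.2 nM on PEG with BSA, that should be uncommon, and to distort my result it would have to supply much of the FRET population. That means repeatedly holding Cy3B within several nanometres of ATTO647N for seconds. The tethered DNA is roughly 120 nm long, so random binding along it or on the surrounding surface would mostly give donor-only bursts. Mostly FRET with one lifetime fits site-specific bridging much better, although nonspecific contacts could explain the minority without FRET.

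Could the dye go dark while the complex stays intact? Bleaching is far too slow to contribute much, provided I measured it under the same illumination and buffer. If it were ten times slower than burst loss, the correction would be only about 10%.

I would take the bursts as BfiI bridging two sites in trans, with a lifetime of a few seconds and one dominant rate-limiting step for breakup. I would fit the FRET bursts allowing for the roughly half-second cutoff, then subtract the bleaching rate from the inverse lifetime to get a dissociation rate, roughly a few tenths per second. That rate sums release at either site, so it does not tell me which contact breaks or how long the enzyme stays on a single site. It also leaves briefer states unseen. A duplex lacking the site would be a simple confirmation, and I expect it to give very few FRET bursts.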